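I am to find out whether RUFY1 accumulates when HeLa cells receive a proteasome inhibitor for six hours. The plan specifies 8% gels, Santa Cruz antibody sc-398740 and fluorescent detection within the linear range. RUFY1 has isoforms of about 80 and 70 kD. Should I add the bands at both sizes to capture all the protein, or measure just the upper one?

Saturation would be the usual worry, but the linear detection takes care of that. What bothers me is that I would be naming each band purely by how far it travels. Unrelated things can travel equally far, and whichever one I expect will get the credit. Ribosome workers meet this on sucrose gradients, where long, cold vancomycin treatment can yield a particle, possibly from burst cells, that settles alongside true assembly precursors.

My expected species is the short isoform. If some steady, unrelated protein supplies that band, adding it will inflate RUFY1 and flatten any accumulation. With equally bright control bands, a doubling would read as 1.5-fold, and I might dismiss the inhibitor's effect.

Size cannot tell me whether that is so, but for this antibody in HeLa the answer is known: the 70 kD band survives RUFY1 knockdown and is non-specific. So I will measure only the 80 kD band, keeping the lower one out of my background boxes too. I will divide by the loading control, then by the vehicle mean on the same blot, and label the graph "long-isoform RUFY1".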